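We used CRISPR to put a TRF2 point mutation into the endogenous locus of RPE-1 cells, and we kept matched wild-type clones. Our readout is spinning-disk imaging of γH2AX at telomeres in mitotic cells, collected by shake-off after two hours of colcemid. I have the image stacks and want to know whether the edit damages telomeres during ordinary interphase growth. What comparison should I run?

Compare untreated interphase nuclei from every clone, with TRF2 knockdown and rescue to show that you can detect damage. Your existing stacks reflect interphase only if mitotic deprotection still takes about four hours, and your edit could speed it up.

Compute edited minus wild-type mean foci separately for nuclei and mitotic cells. Extra nuclear foci support an interphase defect. Extra foci only in the arrested cells indicate accelerated mitotic deprotection.

Support for this effect comes from a few ectopic alleles in fixed cells, so check the timing in your knock-ins with G2 scoring and shorter arrests.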